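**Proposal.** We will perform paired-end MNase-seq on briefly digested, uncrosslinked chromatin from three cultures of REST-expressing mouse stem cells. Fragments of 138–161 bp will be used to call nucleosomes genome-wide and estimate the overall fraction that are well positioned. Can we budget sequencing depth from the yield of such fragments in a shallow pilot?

**Review.** The budget depends on one size class representing one kind of particle, and would overstate usable reads if others contributed substantially. Bound REST and CTCF sites can yield fragments of about 122–137 bp, tailing into the core range, so factor may be counted as nucleosome. Reports conflict, and a project focused on those sites should check locally, allowing for separate central and 162–188 bp profiles plus confirmatory ChIP.

Your calls, though, span the genome, where those sites supply a tiny share of fragments. The core window is reasonable for that purpose. Keep 138–161 bp, divide the number of usable pairs you need by the pilot's usable fraction, and order that depth for each culture.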